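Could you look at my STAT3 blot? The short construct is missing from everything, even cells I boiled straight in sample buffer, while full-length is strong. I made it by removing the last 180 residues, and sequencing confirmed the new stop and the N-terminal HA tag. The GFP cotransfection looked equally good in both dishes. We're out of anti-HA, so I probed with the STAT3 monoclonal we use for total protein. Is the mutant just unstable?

My best bet is that you've deleted the antibody's epitope. Many total STAT3 monoclonals recognise the C-terminal region, and your construct ends around residue 590, so it could be abundant and still invisible.

Check the immunogen on the datasheet, then reprobe with borrowed anti-HA or an antibody against the STAT3 N-terminus. Look at roughly 65 to 70 kDa, against about 88 kDa for full-length. Include untransfected cells, since some of your strong band may be endogenous STAT3.

- If HA shows similar bands for both, the mutant is fine. Use HA for all comparisons from here.
- If HA shows only full-length, instability becomes likely, as your cut falls near the start of the SH2 domain. Try 10 µM MG132 for four to six hours alongside DMSO. Recovery points to proteasomal turnover, and I'd then move the stop to a domain boundary, around residue 575 to remove SH2 or 688 to keep it.
- If MG132 does nothing, sequence the whole plasmid and try a fresh prep, because GFP only shows that the transfection worked.

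Direct boiling already makes loss during extraction unlikely, so leave your lysis conditions alone. For later experiments, remember that this mutant lacks Tyr705 and Ser727, so those phospho-antibodies won't see it either.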